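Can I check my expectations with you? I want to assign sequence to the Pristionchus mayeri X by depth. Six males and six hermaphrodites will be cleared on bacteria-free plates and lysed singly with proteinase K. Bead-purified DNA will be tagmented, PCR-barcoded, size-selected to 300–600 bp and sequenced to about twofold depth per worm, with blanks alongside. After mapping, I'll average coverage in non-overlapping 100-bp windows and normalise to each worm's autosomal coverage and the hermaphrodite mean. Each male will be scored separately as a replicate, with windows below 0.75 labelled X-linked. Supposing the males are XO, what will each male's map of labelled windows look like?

Your readout depends on how many fragments happen to land in each window, as well as on copy number. At twofold depth, with reads of 100–150 bp, a 100-bp autosomal window is touched by only about three or four reads, and a male X window by half as many. Averaging across its bases helps little because neighbouring bases share the same reads.

Consider what you would see with no X at all. Autosomal ratios would centre near 1 with a standard deviation of roughly 0.6–0.7, so roughly 35–40% of windows would fall below 0.75 by chance. True X windows would centre near 0.5, but only about 70–75% would be labelled. The hermaphrodite mean, at about twelvefold combined depth, adds some noise of its own, and clean blanks say nothing about this sampling error.

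I also wondered whether amplification from a single worm could hide the twofold difference. That would take severe loss of library complexity or a bias that differs between sexes. An adult supplies on the order of a thousand genome copies or more, and the hermaphrodite normalisation removes much of the shared tagmentation and GC bias, so the difference should survive over long stretches.

Each male's map will therefore be a speckle of labels across every chromosome, denser on the X but full of gaps there, and the individual labels will differ considerably between males. If the X is about a fifth of the genome, roughly two thirds of the labelled windows will actually be autosomal.

You can keep the sequencing and change the analysis. Count deduplicated, uniquely mapped fragments in windows of about 50–100 kb, or per contig where contigs are shorter. With hundreds of fragments per window, each male should show distinct groups near 0.5 and 1, and your 0.75 cutoff will work. Pool the males for short contigs and boundaries.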